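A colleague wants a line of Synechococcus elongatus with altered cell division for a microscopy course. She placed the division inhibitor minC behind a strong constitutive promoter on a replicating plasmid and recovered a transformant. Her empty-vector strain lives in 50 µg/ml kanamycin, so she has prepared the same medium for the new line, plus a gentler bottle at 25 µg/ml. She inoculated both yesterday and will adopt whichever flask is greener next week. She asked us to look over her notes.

Both flasks may be lost. Excess MinC is harmful, and stronger selection probably favors cells with more plasmid copies and therefore more MinC. Such a line may last only at about a tenth of the empty-vector dose, so halving is too small a step. Picking the greener flask is also unsafe, because first growth can suggest a dose about four times too high.

She should start a culture near 3 µg/ml today, then set up 50, 25, 12.5, 6.3, 3.1 and 1.6 µg/ml, each with a plasmid-free partner. Every flask needs several subcultures. At each transfer she should spin down a sample and look for blue supernatant, which means lysed cells have released their phycobiliproteins.

The dose to adopt gives repeated growth without lysis and keeps the plasmid. An immunoblot against the empty-vector strain at that dose should confirm extra MinC. If plasmid-free cells also survive, she should use early passages and check the plasmid often. This advice rests on limited observations in another cyanobacterium, so her own series must settle the number.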